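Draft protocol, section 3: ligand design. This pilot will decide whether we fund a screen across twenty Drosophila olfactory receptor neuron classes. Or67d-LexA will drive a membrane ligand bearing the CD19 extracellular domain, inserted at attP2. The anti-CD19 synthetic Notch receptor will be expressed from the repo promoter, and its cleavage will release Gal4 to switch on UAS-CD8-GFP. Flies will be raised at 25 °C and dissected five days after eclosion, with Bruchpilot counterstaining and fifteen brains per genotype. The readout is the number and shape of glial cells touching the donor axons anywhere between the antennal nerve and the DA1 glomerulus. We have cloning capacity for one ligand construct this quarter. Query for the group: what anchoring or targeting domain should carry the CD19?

Let's start from what we want to count, which is glia touching these axons anywhere from the nerve to DA1. The ligand can only report contact where it is present, so whatever carries CD19 also decides which glia we can find.

It is tempting to borrow a presynaptic carrier such as synaptobrevin, as we might for tracing connected neurons. But that would concentrate ligand at the terminals and in vesicles, and we could miss glia wrapping the shafts. A dendritic targeting domain would send it towards the antenna. An adhesion protein might improve contact, but could also alter the contacts we are measuring. We want broad surface distribution with as little biology of its own as possible.

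Could a plain anchor fail to activate the receptor? Synthetic Notch needs tension across the bound ligand, but ordinary transmembrane ligands generally supply enough, so we have no clear reason to add Delta's endocytic tail and risk reducing surface levels. A GPI anchor offers no advantage and is more open to release or transfer between cells. A plain anchor will also put ligand on the cell bodies, but those lie in the antenna, outside the region we score, and glia responding there are still touching donor neurons.

What about the other parts? LexA and Gal4 use separate binding sites, so donor expression should not directly switch on the reporter. CD8-GFP is made in the responding glia and outlines their shape, which is what we need, while Bruchpilot is stained after fixation and cannot affect signalling. GFP accumulates, so we will be reading contact over the preceding days, but no choice of anchor changes that. The receptor may also fire a little without ligand, which could mislead a funding decision, so we should include siblings lacking Or67d-LexA as the baseline.

Nothing here calls for special targeting, and I'm fairly confident the simple design is the right one. We should clone CD19's extracellular domain, with a signal peptide, onto a plain single-pass CD4 transmembrane anchor under LexAop, with no synaptic or other localisation domain.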